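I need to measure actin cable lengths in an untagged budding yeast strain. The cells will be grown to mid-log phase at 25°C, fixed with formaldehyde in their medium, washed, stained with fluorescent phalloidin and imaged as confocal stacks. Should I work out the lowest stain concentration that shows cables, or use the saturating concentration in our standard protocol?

Phalloidin binds and stabilizes the filaments I'm measuring, and a probe that grips a working structure can reshape it. I know this from Lifeact in living Aspergillus nidulans. Expressed from alcA on glycerol, it makes cables grow about six times too slowly and end up three times too long, so people reduce it with 2% threonine plus 0.01% glucose.

That effect requires cables to be assembling and disassembling while the probe is present. Mine will be crosslinked inside dead cells before any stain arrives, with no turnover left to disturb. Using less would only make faint stretches harder to trace. I'll take the standard saturating concentration and measure the lengths from the stacks.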